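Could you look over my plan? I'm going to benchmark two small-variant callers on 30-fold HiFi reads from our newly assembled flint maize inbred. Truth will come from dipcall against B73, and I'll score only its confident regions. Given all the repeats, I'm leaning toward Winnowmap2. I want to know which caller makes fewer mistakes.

Begin with minimap2. Winnowmap2 equals it in humans but scores lower F1 in plants against minimap2-built truth.

Before blaming either caller, test for mismapping. Flint reads lacking a one-to-one B73 counterpart can enter confident regions and push SNV precision below half. Simulate HiFi reads from your assembly, then make a subset with over half their bases from one-to-one regions. Map both sets genome-wide, call, and score one chromosome.

If filtering restores precision, rebenchmark with tighter masks or a closer reference to learn whether either helps. Otherwise, inspect truth, dosage and indel artifacts.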